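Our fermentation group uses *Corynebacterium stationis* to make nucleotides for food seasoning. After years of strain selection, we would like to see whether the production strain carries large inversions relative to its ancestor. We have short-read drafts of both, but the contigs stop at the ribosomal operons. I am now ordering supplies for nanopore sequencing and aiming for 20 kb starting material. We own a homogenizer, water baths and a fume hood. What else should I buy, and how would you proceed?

Order Zymolyase 100T, even though the catalog sells it for digesting yeast glucan, which your bacterium lacks. It is an enzyme mixture with protease in it, so do not buy purified glucanase instead. Combined with detergents and DTT, it can release DNA of your target size from *C. glutamicum*. In that relative, detergent-only lysis can fail outright, and physical disruption tends to give 2–8 kb, leaving few molecules that span a ribosomal operon and its flanks.

Treat your first attempt as a pilot. The method is supported by only one isolate of a different species, and protease involvement is still an inference.

1. Grow duplicate 25 ml cultures to saturation, overnight in LB if your strain allows. Sediment them at 4,000 × g for 5 minutes.
2. Disperse each pellet in 2 ml of lysis buffer. Its detergents are SDS at 2% (w/v), Triton X-100 at 2% (v/v) and Tween-80 at 2% (v/v). Its other components are DTT at 5 mM, NaCl at 250 mM, EDTA at 2 mM and RNase A at 1 mg/ml. Include them all, as it is unknown which are dispensable.
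3. Supply one tube with 30 units of Zymolyase (0.3 mg at 100 units/mg), and leave its partner without.
4. Use a 50°C bath for the first 30 minutes. This is meant to get the protease working, so disregard cooler yeast instructions.
5. Continue in a 37°C bath for 3 hours, rocking gently from time to time.
6. In your hood, extract by inversion with phenol:chloroform:isoamyl alcohol. Move the aqueous layer with a wide-bore tip and bring down the DNA with isopropanol.

Compare the tubes by viscosity, fluorometric yield and pulsed-field or low-percentage gel. Little DNA from a watery sample suggests intact cells, while a smear beneath 10 kb suggests shearing or degradation. If you recover enough near 20 kb, prepare both strains. Reads may still be shorter, so require some that cross each junction before calling an inversion.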